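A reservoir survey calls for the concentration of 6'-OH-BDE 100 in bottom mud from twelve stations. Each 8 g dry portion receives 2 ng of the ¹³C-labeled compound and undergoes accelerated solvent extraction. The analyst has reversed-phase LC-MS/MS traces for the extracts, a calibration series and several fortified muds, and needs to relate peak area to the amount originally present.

Follow the molecules to the detector. Some arrive unchanged, while a fraction f arrives slightly earlier as an unidentified OH-pentaBDE in the same transitions. This happens to native and label alike, and extraction increases f.

A channel that would have given area T therefore gives P = (1 − f)T at the expected time and Q = fT just before it. Using P alone understates recovery and can push a real detection into the noise. Dividing by labeled P cancels f only when both forms convert equally and remain measurable. However, P + Q = T whatever f is, so the ratio to use is

R = (native P + native Q)/(labeled P + labeled Q).

Because mud shifts retention, take both positions from each injection's labeled trace, and admit only coeluting native peaks with the confirmation transition. Regress the calibrants' summed R on their native/labeled concentration ratio to obtain slope a and intercept b. Then C = [(R − b)/a] × 2/8 ng/g.

This reasoning presumes similar responses for parent and product, which is unproven. Check the fortified muds and report their recoveries, since results can remain low by nearly half.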